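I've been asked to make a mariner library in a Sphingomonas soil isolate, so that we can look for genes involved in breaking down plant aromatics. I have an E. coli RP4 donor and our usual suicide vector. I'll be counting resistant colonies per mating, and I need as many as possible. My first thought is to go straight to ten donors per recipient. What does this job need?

More donors could backfire. In E. coli, that excess sharply cuts recoverable recipients, and expressing the entry exclusion gene trbK inside the transposon protects them. Neither effect is established for my isolate, so I need a pilot.

I'll compare vectors with and without trbK at 1:1 and 10:1, include a donor-free control, and fix recipient input and mating time. I'll count total and edited recipients, since fractions hide losses. Two poor yields would mean trying fewer donors and checking delivery, expression and defences. Equally good yields favour our usual vector. If trbK wins, I'll use it at its best ratio.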